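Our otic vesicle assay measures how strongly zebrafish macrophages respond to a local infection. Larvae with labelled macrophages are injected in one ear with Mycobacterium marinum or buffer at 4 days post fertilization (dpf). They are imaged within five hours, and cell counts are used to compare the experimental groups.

1. Image beyond the vesicle wall. Macrophages enter less readily at 4 dpf and accumulate nearby, so interior counts underestimate recruitment.
2. Fix a surrounding band beforehand, ending where macrophage density in infected wild types falls to buffer-control levels. This requires a pilot because the evidence is qualitative and no width is validated.
3. Record interior and band counts, then add them, since both include responding cells.
4. Subtract each group's mean buffer total from its mean infected total to remove background.
5. If you need interior-only scoring, inject at 3 dpf, when cells enter more readily.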